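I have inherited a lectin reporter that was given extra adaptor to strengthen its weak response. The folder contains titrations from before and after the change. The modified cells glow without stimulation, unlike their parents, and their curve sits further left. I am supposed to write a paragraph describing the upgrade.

Are those unstimulated cells really without ligand? They are coated in glycans, which the sensitized receptor most likely sees. That needs checking for this lectin. I will allow 48 hours in a competing monosaccharide, a nonbinding sugar or ordinary medium so that stored GFP fades, then measure after a 16-hour mock stimulation. A decline with the competitor alone would support my reading. Nor can I call this an upgrade yet. Stronger, left-shifted responses may overlap more, so I will compare the maximum mutual information between dose and fluorescence in both versions.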